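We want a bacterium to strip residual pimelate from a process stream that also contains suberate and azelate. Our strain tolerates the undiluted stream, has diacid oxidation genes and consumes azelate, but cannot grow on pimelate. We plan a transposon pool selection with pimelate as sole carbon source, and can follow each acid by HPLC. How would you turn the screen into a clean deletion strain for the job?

Inhibition by the stream would be the first fear, but your strain already tolerates it undiluted.

Be careful instead about a score that measures gain relative to peers who are gaining nothing. Such scores can be enormous for very little activity, and when each individual has one alteration, they miss benefits that depend on two.

Your leading mutant could dominate the pool and still consume pimelate too slowly to clean anything. A lesser hit might be the missing help, perhaps by freeing another section of the pathway. Only one such pair supports this, so treat it as an inexpensive bet.

Plan for the possibility that the top deletion needs a second one that is ineffective by itself. Screen all three acids separately, plus glucose. List regulators with pimelate fitness above 1 and a t-score above 4, then favour one that scores strongly on suberate or azelate, but not glucose, and borders catabolic genes with negative scores. In your first round, delete the top repressor, this partner and both, in frame. Test them beside the parent on each acid alone, since one acid may induce enzymes for another, and then measure depletion of each in the stream. Keep the simplest strain that performs best.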